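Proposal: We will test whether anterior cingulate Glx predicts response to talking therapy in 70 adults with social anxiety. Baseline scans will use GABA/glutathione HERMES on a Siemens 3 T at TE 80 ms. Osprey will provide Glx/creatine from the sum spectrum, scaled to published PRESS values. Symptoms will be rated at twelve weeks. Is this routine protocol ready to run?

Review: Prediction depends on placing individuals in the right order, and this plan entrusts that to a secondary readout. Where such a readout varies with data quality, people change places and associations usually weaken. Here, a useful predictor could be discarded because of how Glx was measured.

In adults, sum-spectrum Glx can correlate with linewidth and have a higher coefficient of variation than Glx from the GABA difference spectrum, although it uses all transients and no subtraction. The reason is unconfirmed. Neither reliably ranks people as short-TE PRESS does, and scaling to published values changes nobody's rank.

Please revise before starting. Add short-TE PRESS in the same voxel as the primary predictor. As findings vary between labs, check each measure's coefficient of variation and linewidth correlation before unblinding, and require a consistency intraclass correlation with PRESS above about 0.75 for any substitution.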